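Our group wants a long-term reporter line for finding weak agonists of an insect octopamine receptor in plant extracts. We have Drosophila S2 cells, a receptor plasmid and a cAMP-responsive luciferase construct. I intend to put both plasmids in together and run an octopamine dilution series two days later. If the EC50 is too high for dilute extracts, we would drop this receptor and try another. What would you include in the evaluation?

I would include a selected pool with the receptor stably integrated, and keep the receptor in contention until you have that pool's curve.

The reason comes from HEK-293T cells that sense angiotensin II through AT1R and a transcriptional reporter. There, delivering both genes transiently gives an EC50 more than a hundred times higher than integrating the receptor, even with the reporter still transient. Whether an octopamine receptor in S2 cells behaves that way isn't established, so make the comparison directly.

Integrate the receptor using your usual S2 selection system and keep the survivors as a pool. Transfect that pool with reporter while you co-transfect parental cells with receptor and reporter. Use the same reporter construct, total DNA, medium and timing. Run full octopamine curves side by side, repeat them, and see whether the fitted EC50s differ by more than they vary between runs.

During selection, a high octopamine dose on transient cells can confirm that the promoter responds. It won't tell you the EC50, and neither will tuning plasmid ratios for brighter induction. Since you want a lasting line, keep or drop the receptor on the pool's performance.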